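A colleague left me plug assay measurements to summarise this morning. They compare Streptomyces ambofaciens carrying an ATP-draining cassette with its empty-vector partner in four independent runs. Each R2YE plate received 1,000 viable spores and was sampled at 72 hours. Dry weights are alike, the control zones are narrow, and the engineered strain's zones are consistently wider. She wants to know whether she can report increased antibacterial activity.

Zones form as antibiotic diffuses from a plug, whatever prompted its production. In lawns sown with around 100,000 spores, crowding can supply that prompt, probably through hunger, and an activated control can then hide the cassette's effect. Reports on this are mixed, so I check the actual inoculum and controls.

These plates got only 1,000 spores, and the control stayed quiet, so that masking is absent here. I will calculate the diameter difference within each run and give the mean with its confidence interval. If that supports an increase, she can report it without replating.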